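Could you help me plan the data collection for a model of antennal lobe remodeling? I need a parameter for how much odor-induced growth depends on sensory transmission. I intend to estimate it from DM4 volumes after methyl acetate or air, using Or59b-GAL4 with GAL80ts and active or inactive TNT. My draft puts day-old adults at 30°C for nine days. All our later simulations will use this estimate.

Hold your flies at 17°C from rearing until about eight days into adulthood, then induce for only four days at 27.5°C during the exposure. TNT itself can injure axons, and your draft combines a susceptible age with heavy expression. Your parameter would absorb that damage as apparent dependence on transmission, even with inactive controls, and every simulation would inherit it. This gentler schedule needs validating for your driver. Score axon integrity blind, test the block in projection neurons, and fit the model using the weakest induction that still silences.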